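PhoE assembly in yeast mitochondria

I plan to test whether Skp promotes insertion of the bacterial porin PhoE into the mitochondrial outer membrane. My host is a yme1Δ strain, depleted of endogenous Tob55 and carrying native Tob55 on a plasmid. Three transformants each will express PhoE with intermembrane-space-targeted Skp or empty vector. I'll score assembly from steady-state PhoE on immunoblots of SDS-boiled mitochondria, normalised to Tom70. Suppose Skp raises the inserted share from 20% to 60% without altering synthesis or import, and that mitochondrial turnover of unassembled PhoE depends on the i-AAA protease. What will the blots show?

Boiling mitochondria in SDS converts inserted and uninserted PhoE into the same denatured monomer, so the band measures their sum. That total can track assembly only if unassembled protein is removed while inserted protein survives.

One might worry that Skp would raise the signal simply by shielding uninserted PhoE from degradation. That requires an active degradation pathway, however, and Yme1 is the i-AAA protease. Your yme1Δ host lacks the turnover on which both that artefact and the intended readout depend. Unassembled PhoE will persist with or without Skp. Plasmid-borne Tob55 restores the insertion machinery, but does nothing to restore proteolysis.

With synthesis and import unchanged, both strains accumulate the same amount. For every 100 molecules imported, the empty-vector mitochondria hold 20 inserted and 80 uninserted, while the Skp mitochondria hold 60 and 40. Each lane contains 100, and neither Tom70 normalisation nor additional transformants can recover the difference.

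To see it, you need to separate the two pools. Compare unheated and boiled samples on semi-native gels to detect folded PhoE trimers, and support this with protease resistance or carbonate extraction followed by flotation, since aggregates also pellet. A YME1 host would make abundance more sensitive to assembly, although protection by Skp would then need excluding.

As planned, the blots will show about equal PhoE-to-Tom70 ratios with Skp and empty vector, despite the real threefold increase in insertion.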